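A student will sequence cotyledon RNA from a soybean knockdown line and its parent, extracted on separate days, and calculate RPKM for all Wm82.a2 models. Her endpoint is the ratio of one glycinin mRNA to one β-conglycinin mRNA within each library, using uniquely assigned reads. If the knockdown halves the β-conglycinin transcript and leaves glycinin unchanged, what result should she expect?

Model answer: Separately prepared groups may carry unequal background, which misleads when a reference counts it under many names. Wm82.a2 includes dozens of ribosomal DNA segments as genes, so unequal rRNA content can add a one-directional block to a differential expression list. It can also change the mapped-read total used for RPKM.

Both could happen here, but to affect her answer they must enter her calculation. She compiles no list, and both transcripts are real protein-coding mRNAs. Their RPKM values share the same library total, which cancels when one is divided by the other.

She should calculate the ratio as planned and expect it to be about twice as high in the knockdown as in the parent.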